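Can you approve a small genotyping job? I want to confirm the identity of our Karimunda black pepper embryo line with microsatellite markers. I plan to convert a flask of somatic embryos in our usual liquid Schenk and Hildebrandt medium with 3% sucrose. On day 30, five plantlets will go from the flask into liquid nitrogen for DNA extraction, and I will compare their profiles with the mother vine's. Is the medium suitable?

A hasty verdict would reject your medium over losses that cannot occur in this job. Black pepper embryos converted in 3% sucrose form weak taproots, and about half the plants die during hardening, which is why plants meant for pots are converted in 3% glucose. Yours go from flask to liquid nitrogen, so they never face hardening, and root thickness has no bearing on a microsatellite profile. Use your usual 3% sucrose medium, freeze the five plantlets on day 30 and run their DNA beside the mother vine's.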